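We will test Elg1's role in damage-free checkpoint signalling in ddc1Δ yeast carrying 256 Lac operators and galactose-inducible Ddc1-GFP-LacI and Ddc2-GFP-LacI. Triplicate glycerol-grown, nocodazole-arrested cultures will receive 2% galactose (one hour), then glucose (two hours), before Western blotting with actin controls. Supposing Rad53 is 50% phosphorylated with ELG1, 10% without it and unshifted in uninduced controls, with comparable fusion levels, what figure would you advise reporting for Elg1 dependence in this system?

My first question is whether the need for Elg1 could arise because tagged Ddc1 is the only copy. The fusion might be a weakened protein that needs help which native Ddc1 would not. However, both strains carry the same fusion at comparable levels, and 50% Rad53 phosphorylation shows that it signals well. Tethering through LacI also bypasses normal clamp loading, while the absence of native Ddc1 limits signalling from spontaneous lesions. A tag-specific requirement would matter when extrapolating to natural damage, but nothing here suggests one, and it would not alter the dependence measured in this system.

I also wonder about arrest, since cells cycle slowly in glycerol and this response depends on cell-cycle stage. To explain a fivefold gap, though, most mutant cells would have to be outside G2/M while the controls were arrested. That seems unlikely after three further hours in nocodazole, and a budding count would confirm it.

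With unshifted uninduced controls, I have no background to subtract, so the mutant retains 10/50, or 20%, of the response. I would report about 80% Elg1 dependence, meaning a fivefold reduction in the phosphorylated fraction of Rad53 at this time point, and give the 50% and 10% values alongside it.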